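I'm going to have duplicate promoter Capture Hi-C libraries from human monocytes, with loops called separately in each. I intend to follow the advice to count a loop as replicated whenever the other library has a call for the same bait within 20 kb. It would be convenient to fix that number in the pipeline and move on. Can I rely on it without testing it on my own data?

The usual approach is to demand the same fragment pair twice, and its flaw is that good replicates often place peaks slightly apart. So I have good reason to allow some distance. With ChiCMaxima, allowing 20 kb improves both agreement and enrichment for regulatory marks, which is indirect evidence of accuracy.

Still, I can't skip the test. Labs don't all see the same results, and a wider window can pair up unrelated calls. My overlap could rise even if the added matches meant nothing.

First, I'll take every call and find the distance to its nearest counterpart at the same bait in the other library.

Second, I'll tabulate agreement for identical fragments, within 2.5 kb and within 20 kb. I'll define identical by fragment ID, since ChiCMaxima treats next-door fragments as zero distance. If possible I'll run CHiCAGO too, expecting roughly 20% exact agreement against ChiCMaxima's under 10%, without taking the larger number as proof of better loops.

Third comes the step that settles it. I'll shuffle one library's calls, leaving each bait with the same number and keeping the distribution of distances from baits. Scattering them across the genome would make the control far too easy to beat. Then I'll ask what fraction of calls without an exact match picks up a partner, in the real data and in the shuffle.

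Fourth, I'll write down both exact and tolerant agreement for the report. Plenty of leftovers won't alarm me, as half or more of ChiCMaxima's calls can stay unmatched. Any claim about one enhancer among close neighbours will still need fragment-level evidence.

Finally, I'll set the pipeline. If the shuffle does about as well as the real data, it gets exact matching. If the real data are clearly ahead, it keeps calls supported in both libraries within the smallest window that delivers most of that advantage.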